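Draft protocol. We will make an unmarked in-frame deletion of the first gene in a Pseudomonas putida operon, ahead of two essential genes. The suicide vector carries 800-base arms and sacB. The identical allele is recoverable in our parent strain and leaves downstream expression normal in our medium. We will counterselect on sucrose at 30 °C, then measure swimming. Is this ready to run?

Comments. Removing DNA ahead of essential genes can take away their expression along with the target protein, because coding regions may hold promoters or stabilize transcripts. Only wild type then survives, and the target looks essential. This may explain why lbcA in Pseudomonas aeruginosa resists in-frame deletion yet accepts a gentamicin cassette facing along the operon.

That trouble requires downstream expression to fall. Your allele leaves it normal and can be recovered in this very strain, so the unmarked design is the right one. Proceed as drafted.

1. Select single crossovers.
2. Grow without selection, then plate on sucrose.
3. Confirm the deletion and loss of the vector.
4. Measure swimming beside the parent.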